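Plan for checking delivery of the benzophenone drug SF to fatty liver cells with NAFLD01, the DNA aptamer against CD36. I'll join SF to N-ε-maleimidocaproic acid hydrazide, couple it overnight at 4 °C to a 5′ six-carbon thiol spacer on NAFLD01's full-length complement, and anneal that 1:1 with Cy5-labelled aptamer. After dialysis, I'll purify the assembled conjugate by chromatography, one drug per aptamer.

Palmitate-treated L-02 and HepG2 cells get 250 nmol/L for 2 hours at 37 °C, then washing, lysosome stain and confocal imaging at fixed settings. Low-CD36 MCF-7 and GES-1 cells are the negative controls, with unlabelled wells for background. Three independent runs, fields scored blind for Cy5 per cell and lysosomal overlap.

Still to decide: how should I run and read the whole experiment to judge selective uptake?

An aptamer recognises its target by folding as a single strand. Could the attachment disturb that? A small drug on a terminal spacer often wouldn't, but a full-length complement pairs every base, including the binding region. That duplex should be far more stable than the fold and persist at 37 °C, so I expect CD36 recognition to be largely lost. Any selective Cy5 signal could come from leftover free aptamer, which carries no drug.

Redesign before imaging. Extend NAFLD01 with a roughly 20-base tail and anneal the SF strand only to that, or couple SF directly to a terminal thiol. Confirm assembly by native gel, then compare binding at 4 °C by flow cytometry for free aptamer, new conjugate, scrambled conjugate and full duplex.

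If binding survives, run the planned imaging, adding excess unlabelled aptamer and CD36 knockdown. Call uptake selective if internal Cy5 exceeds the scrambled and low-CD36 controls across the three runs and falls with competition and knockdown. Lysosomal overlap supports endocytosis; confirming drug delivery needs cellular SF measured by LC-MS.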